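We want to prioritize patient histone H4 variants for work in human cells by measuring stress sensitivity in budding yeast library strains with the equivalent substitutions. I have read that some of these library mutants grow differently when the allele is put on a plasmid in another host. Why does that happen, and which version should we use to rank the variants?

The cause hasn't been pinned down. Extra mutations in library stocks, plasmid copy number and host background are all possible, and neither version has earned priority. The discrepancy itself does occur: some H3/H4 alleles become less sensitive on plasmids, while others grow worse even on rich medium. Either version alone could therefore send you after the wrong patient variant.

You can proceed without knowing the cause. Obtain a verified haploid whose HHT2-HHF2 locus is replaced by a marker. Swap in your variant cassettes under a different marker, making a wild-type counterpart at the same time. Verify the swaps by marker testing and flanking PCR, then bring in the HHT1-HHF1 deletion through a cross.

Most importantly, assay several independently made, sequenced isolates per variant against that counterpart, and confirm that any defect is inherited with the variant. This supports an effect of the substitution in yeast. Normal growth doesn't clear a variant, because chromatin can be altered with little effect on growth.

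Give first priority in your human cell work to variants whose defects follow the integrated allele.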